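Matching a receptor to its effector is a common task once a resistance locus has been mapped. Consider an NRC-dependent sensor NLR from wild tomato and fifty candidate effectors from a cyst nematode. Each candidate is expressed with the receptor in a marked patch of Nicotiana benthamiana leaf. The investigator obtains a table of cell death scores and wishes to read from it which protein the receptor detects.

These scores arise when a sensor activates NRC helpers, which kill the cell. A foreign sensor can activate the host's helpers without any effector, making all patches look positive, and a weaker promoter may not help. If the sensor alone kills wild-type but not nrc2/3/4 leaves, screen in the knockout, delivering sensor, effector and a wild tomato NRC together. Choose that NRC by experiment, because donor helpers can also misfire. It must leave tissue healthy when paired with the sensor, yet support death with a known compatible sensor and effector.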